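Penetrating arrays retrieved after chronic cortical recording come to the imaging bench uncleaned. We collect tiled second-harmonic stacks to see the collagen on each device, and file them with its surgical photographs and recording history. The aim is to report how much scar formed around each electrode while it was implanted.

1. Postpone scoring, because native pia pulled out with the device also puts collagen over tips.
2. Trace vessels in the tip-facing view and mirror them onto the implant site in the pre-insertion photograph. Matching paths indicate pia. Validation is limited, so confirm that offset overlays fit worse.
3. Review the matched electrodes' recordings, including late sessions, because the tips might never have penetrated. Large spikes support displacement at removal, while weak signals are inconclusive.
4. Exclude pia from fibrosis scores, since it predates implantation. Without vessels or photographs, report the origin as undetermined.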